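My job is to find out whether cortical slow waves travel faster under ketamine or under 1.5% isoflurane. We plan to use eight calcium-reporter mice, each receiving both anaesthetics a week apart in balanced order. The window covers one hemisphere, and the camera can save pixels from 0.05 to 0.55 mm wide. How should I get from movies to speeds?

Variation between animals is the obvious worry, but each mouse is its own control. I'm less comfortable comparing a derived number across states that may differ in pattern as well as pace. Anything else that feeds such a number gets credited to the property of interest.

I remember this from protein chains emerging from ribosomes. Weak labelling is read as burial in the exit tunnel, but each construct has its own labelling ceiling, possibly through outside shielding, so a single position can rank them backwards.

My extra ingredient is the tortuosity of the front. Large pixels probably average opposing arrival-time gradients, and a smaller gradient reads as greater speed. Isoflurane waves tend to be less planar, so I could wrongly declare them faster, with identical processing throughout.

Coarse pixels also make those waves look planar, so I can't clear myself with that measure. I'll record at 0.05 mm, then downsample the movies to 0.15, 0.35 and 0.55 mm. At each spacing I'll find transitions and waves again, and plot speed and planarity for both drugs. I'll believe a ranking only if it holds as the pixels shrink, and call it scale-dependent if the order changes.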